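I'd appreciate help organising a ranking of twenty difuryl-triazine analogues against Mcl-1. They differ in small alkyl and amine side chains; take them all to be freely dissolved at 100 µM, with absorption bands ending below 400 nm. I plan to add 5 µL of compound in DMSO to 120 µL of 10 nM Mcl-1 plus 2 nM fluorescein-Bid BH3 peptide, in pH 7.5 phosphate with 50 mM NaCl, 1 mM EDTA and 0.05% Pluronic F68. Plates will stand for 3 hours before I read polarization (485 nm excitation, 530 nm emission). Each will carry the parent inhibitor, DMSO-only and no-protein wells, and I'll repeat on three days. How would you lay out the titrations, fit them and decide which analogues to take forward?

Run duplicate 11-point, threefold titrations from 100 µM to about 1.7 nM, and rank by mean pIC50 across the three days. Dilute in neat DMSO from 2.5 mM, so every well, including controls, contains 4% DMSO. Vary plate positions between days.

Normalise anisotropy to the DMSO-only (0% displacement) and no-protein (100%) wells, accepting plates with Z′ above about 0.5. Fit four-parameter logistic curves, fixing the lower plateau at the free-peptide value where necessary. Report compounds that never reach half displacement as IC50 >100 µM. Advance those with complete curves, slopes near one and potency reproducibly better than the parent, roughly threefold being a useful margin.

Aromatic compounds can distort fluorescence readings, but yours absorb at neither 485 nm nor 530 nm and stay dissolved, so autofluorescence, inner filtering and precipitate scatter should not affect the ranking. Shared assay conditions make the IC50s directly comparable. For Ki values, measure the peptide's Kd and use an exact competition model, treating IC50s approaching the 10 nM protein concentration as ties.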